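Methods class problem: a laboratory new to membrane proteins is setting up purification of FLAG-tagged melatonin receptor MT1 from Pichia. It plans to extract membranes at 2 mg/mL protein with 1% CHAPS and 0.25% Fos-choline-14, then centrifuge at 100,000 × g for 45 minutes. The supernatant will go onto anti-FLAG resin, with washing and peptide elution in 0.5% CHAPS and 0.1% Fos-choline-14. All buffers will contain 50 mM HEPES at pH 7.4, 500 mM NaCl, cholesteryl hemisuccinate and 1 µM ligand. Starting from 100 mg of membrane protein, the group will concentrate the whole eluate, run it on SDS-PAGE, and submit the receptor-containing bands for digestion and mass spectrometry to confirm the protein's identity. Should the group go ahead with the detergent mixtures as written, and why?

Your main reason to hesitate would be Fos-choline-14, which extracts membrane proteins efficiently but can unfold GPCRs. CHAPS, cholesteryl hemisuccinate and ligand may protect MT1, without guaranteeing it. However, that objection assumes you need a functional receptor. You will denature it in SDS and digest it, and the FLAG epitope is linear, so neither capture nor identification requires the native fold.

Is there enough detergent? Your 100 mg at 2 mg/mL occupies 100/2 = 50 mL. The mixture supplies 10 + 2.5 = 12.5 mg/mL detergent, or 12.5/2 = 6.25 times the protein mass, which is reasonable for extraction. During washing and elution, Fos-choline-14 remains far above its critical micelle concentration, so the receptor should stay soluble even though CHAPS is near its own threshold.

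Could the mixture impair the resin? Antibody binding may be somewhat reduced, but these zwitterionic detergents are less disruptive than SDS, and the salt and pH are suitable. You also need only a small amount of receptor, so even modest recovery from this much membrane should be sufficient.

Detergents can suppress peptide ionization, but your gel separation and band washing will remove most of them, along with the FLAG peptide. Concentrating the eluate may accumulate micelles and broaden the bands, which should affect their appearance more than their identification. Hydrophobic segments will probably give poor coverage, but a few unique peptides from the loops and tail will suffice.

Go ahead with the mixtures as written. I am fairly confident that you will identify MT1, provided it is reasonably expressed, although this will say nothing about its ability to bind ligand. As a single precaution, warm the gel sample gently rather than boiling it, because boiled GPCRs can aggregate and fail to enter the gel.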